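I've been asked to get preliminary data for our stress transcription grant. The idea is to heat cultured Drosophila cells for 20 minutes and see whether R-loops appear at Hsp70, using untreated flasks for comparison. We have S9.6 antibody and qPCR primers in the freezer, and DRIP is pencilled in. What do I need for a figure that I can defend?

A gene can look empty by DRIP yet recruit RNase H1, as yeast HSP104 does after heat shock, most likely with real hybrids present. Fly Hsp70 might behave similarly, so a blank wouldn't settle anything.

I'll run DRIP beside crosslinked immunoprecipitation of tagged RNase H1, on heated and untreated cells. DRIP needs a positive locus and an RNase H-digested sample. The enzyme pull-down needs empty vector and a tagged mutant that can't bind hybrids.

If DRIP shows a digestion-sensitive rise, I'll keep it. I'll switch only if the enzyme pull-down alone rises, beating both its controls.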